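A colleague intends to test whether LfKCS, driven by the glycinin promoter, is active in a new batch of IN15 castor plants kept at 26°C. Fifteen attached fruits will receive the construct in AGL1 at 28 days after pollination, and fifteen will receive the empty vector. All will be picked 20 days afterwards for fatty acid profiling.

Injecting early and harvesting once seems to give the gene the most time to act, but nearly all seeds injected at 20–30 days abort within 20 days. Inject at about 40 days, and increase the numbers to cover losing half or slightly more. The lone harvest could also hide activity, since this construct's early rise in a trace fatty acid can vanish by day 20. Revise the plan to inject at 40 days and sample 5, 10 and 20 days later, each time alongside age-matched empty-vector controls.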